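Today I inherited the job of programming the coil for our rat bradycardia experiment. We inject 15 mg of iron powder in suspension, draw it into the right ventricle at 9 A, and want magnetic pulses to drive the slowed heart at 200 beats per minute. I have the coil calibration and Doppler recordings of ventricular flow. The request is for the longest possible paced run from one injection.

If I simply maximized retention, I would end up with plenty of iron and hardly any paced beats. Both obvious tricks, a background current and a shorter gap, keep the powder packed against the wall. It apparently has to come loose and land again to excite the muscle. So after collection I will divide each 300 ms cycle into 40 ms at 18 A and 260 ms at a measured zero. I will tolerate the washout and plan for runs lasting seconds. This timing is no proven optimum, so I will check capture on arterial pressure.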